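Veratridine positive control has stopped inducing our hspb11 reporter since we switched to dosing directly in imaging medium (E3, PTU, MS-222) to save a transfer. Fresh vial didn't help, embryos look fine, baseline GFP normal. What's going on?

MS-222 is very likely cancelling your veratridine. Veratridine holds voltage-gated sodium channels open, driving the muscle overactivity that induces hspb11, while MS-222 blocks sodium channels and suppresses that activity. That would explain the healthy embryos, the normal baseline and the failure of a fresh vial.

Go back to dosing without anesthetic at your previous concentration and duration. You can still save the transfer by exposing embryos in the imaging plate in E3 with PTU, then adding MS-222 five to ten minutes before imaging. About 40 µL of a 4 mg/mL stock, buffered to pH 7, per mL of medium gives roughly the usual 160 mg/L. The GFP already made will persist through imaging. Treated embryos may take longer to settle, so choose a wait that works for them and use it throughout.

To confirm, split one clutch among plain E3, E3 with PTU, E3 with MS-222 and full imaging medium, each with veratridine or vehicle. Ten to twelve embryos per group should do. Watch during the first hour for an early clue, since veratridine should cause spasms or abnormal twitching in the groups without anesthetic. I expect induction in those two groups only.

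If PTU alone also weakens the response, omit it and measure a lightly pigmented trunk region, or use a pigment mutant. If even plain E3 fails, repeat the old protocol exactly, including the vessel and volume, and check the dilution, final DMSO concentration and pH. An hour at 37 °C, followed by four to five hours of recovery, is a useful separate check that the reporter is still inducible. Leave out MS-222 until imaging here too, because mild heat also appears to act through muscle activity, and anesthesia during that hour can abolish the response.

Plan to repeat any test compounds run since the switch, because those acting through nerve or muscle activity could have been false negatives. Avoid substituting another paralytic during exposure, as it may mask them too.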